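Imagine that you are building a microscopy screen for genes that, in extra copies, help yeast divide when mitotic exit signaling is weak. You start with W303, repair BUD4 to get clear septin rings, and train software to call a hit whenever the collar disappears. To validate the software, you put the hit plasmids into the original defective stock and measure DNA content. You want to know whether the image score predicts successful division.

Notice that you changed the genotype between prediction and validation. That matters because Bud4 can affect rescue itself. When Dma2 is overproduced, hyperactive Tem1 allows septin clearance and colony growth with either full-length or truncated Bud4, but the 1C peak returns only with the truncation. Your software could thus appear validated although the filmed cells failed to divide. Moving everything into repaired cells has its own cost, since you might discard good suppressors.

So make the allele a variable. For each validation plasmid, prepare healthy and defective cells carrying either that plasmid or empty vector, with both BUD4 alleles. That gives eight strains. Use the native truncation, because a deletion can permit clearance by itself.

Give them matched septin and myosin markers, and confirm the defect in both backgrounds. Then keep four separate scores: clearance, constriction, return to 1C after G1 release, and growth. Judge the software within each background.

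We do not know the mechanism, and the evidence is limited to W303 with weakened exit signaling, so check each hit individually.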